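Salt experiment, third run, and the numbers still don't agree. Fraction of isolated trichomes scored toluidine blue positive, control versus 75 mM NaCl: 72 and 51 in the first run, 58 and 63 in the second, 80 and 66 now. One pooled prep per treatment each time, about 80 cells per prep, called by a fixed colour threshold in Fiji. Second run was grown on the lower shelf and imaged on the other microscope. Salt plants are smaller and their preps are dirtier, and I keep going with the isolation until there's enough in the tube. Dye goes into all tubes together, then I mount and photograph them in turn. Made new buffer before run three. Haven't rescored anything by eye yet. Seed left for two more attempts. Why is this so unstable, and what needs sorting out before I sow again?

My best bet is that your scores reflect handling as much as salt. Sort out these four things:

1. Staining time varies, because later tubes sit in dye longer. Gently stirred Arabidopsis trichomes can need about an hour, while vortexed ones stain in minutes. Stagger the additions, stain for a fixed time (start with an hour), rinse, and image in random order.
2. Salt preps probably get longer isolation. Damage likely lets dye in faster, so a short stain may score wear rather than pectin. Fix the duration, agitation and tissue-to-buffer ratio, wash identically, and grow extra salt plants.
3. A fixed threshold responds to debris and microscope differences. Use one microscope with locked exposure and white balance, and exclude dirt.
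4. One prep per treatment leaves prep variation unknown. With 80 cells each, counting alone gives about 15 points of uncertainty either way on the difference. Use at least four independent preps per treatment, scoring 150 cells each.

Start by rescoring existing images blind and plotting colour against timestamps. Disagreement with Fiji implicates the threshold, while darkening with time implicates staining.

Then use any spare leaves to compare short and long isolations, and old and new buffer, checking pH. Stain for 5, 30, 60 and 120 minutes and adopt a time when both treatments have levelled off. Suspect pectin loss only if cells stay pale then and in ruthenium red. Sow once split samples agree, mixing treatments on one shelf and saving the last seed for confirmation. If calls remain unstable, measure colour per cell instead.

Salt may well reduce staining, as your two most comparable runs suggest, but these data don't establish it.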